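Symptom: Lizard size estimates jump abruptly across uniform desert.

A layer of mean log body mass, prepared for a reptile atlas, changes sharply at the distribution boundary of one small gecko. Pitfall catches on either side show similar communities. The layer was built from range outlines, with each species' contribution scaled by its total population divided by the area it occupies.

The gecko's assumed density is probably overwhelming the other species. Range-wide densities are poor guides to local numbers, while disregarding abundance adds little bias unless commonness is related to size.

Recalculate each cell as the sum of its species' log masses divided by the number of species. Because this fix draws mainly on bird evidence, verify it for lizards. Regress both versions, using the same species, on means weighted by effort-corrected catches at widely spaced sites. Keep the simple average unless R² and slope favor the density version.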